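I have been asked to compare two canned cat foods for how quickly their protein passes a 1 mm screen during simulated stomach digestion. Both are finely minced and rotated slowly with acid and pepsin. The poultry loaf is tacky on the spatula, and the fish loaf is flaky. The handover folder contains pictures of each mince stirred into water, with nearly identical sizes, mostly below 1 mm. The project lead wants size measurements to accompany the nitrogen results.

The tackiness bothers me. Slow rotation may leave the poultry fragments stuck together, and the screen would stop each clump whole. Stirring fresh mince into water hides that, so these pictures could badly overpredict passage.

I need separate imaging and sieving tubes at each time. I will ease the imaging tube into a wide dish and photograph it at once in its own fluid, with no dilution, stain, rinse or brush. Tilting will show me which pieces travel together. With watershed splitting off, each clump gets one diameter, d = 2√(area/π), and I will report the share of area in objects above 1 mm.

Only then will I disperse that material and photograph it again. An intact to dispersed ratio of area-weighted median diameters above one, beyond replicate scatter, suggests clumping. The flaky loaf can gauge accidental overlap if it stays loose.

I will also photograph the screen before a minimal, fixed rinse and see whether its catch disperses into undersized pieces. This paired imaging is unvalidated, so I will pilot a few tubes first.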